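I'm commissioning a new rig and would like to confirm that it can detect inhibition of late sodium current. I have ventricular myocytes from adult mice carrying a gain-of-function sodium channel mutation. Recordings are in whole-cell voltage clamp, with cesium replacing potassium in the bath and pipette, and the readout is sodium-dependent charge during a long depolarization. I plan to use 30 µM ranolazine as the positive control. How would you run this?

You are measuring sodium charge at a fixed voltage, with potassium currents suppressed, so ranolazine is a suitable control. Trouble arises when it is expected to shorten mouse action potentials. At 30 µM it prolongs them despite negligible IKr, presumably through other currents, whereas the more selective eleclazine shortens them at 10 µM even in wild-type cells. Ranolazine still inhibits late sodium current, and that is all your readout requires. Go ahead as planned.

1. Establish the whole-cell recording, note capacitance and series resistance, and let the current settle. Late current is small, so an unstable seal can overwhelm it.
2. Apply a one-second step from −120 to −20 mV once every ten seconds. Collect several stable baseline sweeps in vehicle.
3. Perfuse 30 µM ranolazine until the response levels off, then collect the same number of sweeps. Keep temperature, solvent concentration and pulse timing constant.
4. Replace external sodium with N-methyl-D-glucamine and record the remaining current. Subtract this trace from the averaged baseline and drug traces.
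5. Integrate each corrected trace from 350 to 800 ms after the step begins. Divide by capacitance to obtain the normalized charge, Q.
6. Calculate percentage inhibition for each cell as 100 × (1 − Q in drug/Q at baseline).
7. Run other cells through the same schedule with vehicle alone to measure rundown. Apply the same limits on leak and series resistance changes to both groups.
8. Repeat with cells from several mice, and summarize the results by animal.

The rig passes if ranolazine consistently reduces inward charge more than vehicle does. If it does not, check drug delivery, the stock solution and the stability of the subtraction. You do not need a different blocker for this purpose.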